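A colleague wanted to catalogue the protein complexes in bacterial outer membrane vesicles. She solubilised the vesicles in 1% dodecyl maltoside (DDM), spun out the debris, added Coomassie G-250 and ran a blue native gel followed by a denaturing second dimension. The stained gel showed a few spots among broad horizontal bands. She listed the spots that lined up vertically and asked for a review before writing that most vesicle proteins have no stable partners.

The gel cannot support that conclusion yet. Partners are recognised by vertical alignment, so even an abundant complex can be missed when its subunits smear across the native dimension. The suspected cause is excess membrane lipid. Once solubilised, it stays in the supernatant, and another clearing spin is unlikely to help.

She should wash the extract before adding dye, keeping it cold and saving some untreated. A reasonable start is to dilute it tenfold in native sample buffer containing 0.5% DDM, then concentrate it to its original volume on a 100 kDa regenerated cellulose ultrafilter at about 3,000 × g. That cutoff retains complexes without greatly concentrating the detergent. A second wash in 0.1% DDM is optional.

She should then remeasure the protein, run equal amounts of untreated and washed material, and adopt the least washing that gives compact, aligned spots. This comparison matters because the evidence is qualitative and comes from one Bacteroidetes species. She should also check the filtrate for lost proteins and the gel for new subcomplexes that suggest dissociation.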